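One day after a mouse's spinal cord is bruised, neurons near the lesion can stain with CC1, an antibody meant for the cells that insulate nerve fibres. The reason is unknown. Their proteins can then be credited to the wrong cell type.

What I take from this reading is that the list of cells a marker selects depends on conditions.

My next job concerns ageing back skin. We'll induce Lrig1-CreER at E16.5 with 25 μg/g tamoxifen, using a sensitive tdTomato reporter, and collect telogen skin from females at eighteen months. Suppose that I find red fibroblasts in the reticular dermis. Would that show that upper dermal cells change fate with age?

I'd be relying on a lone marker for identity, so anything else it selects would pass as my cells. The trace is my CC1, and ordinary reticular fibroblasts could be my neurons, making me overestimate fate change. One difference helps: this extra label needs no injury, so healthy controls can reveal it.

Sparse induction marks mainly arrector pili and dermal papilla. Efficient induction also gives abundant sheath label, reticular fibroblasts and occasional Sca1+ cells in the fat, without any need for old age. The explanation is still open.

So the finding alone wouldn't show it. I'll establish efficiency in a pilot litter, and add identically induced young adults, also in telogen. I'll compare the red fraction of reticular PDGFRα+ cells per mouse, excluding the sheath, and check deep cells with Sca1 before attributing anything to age.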